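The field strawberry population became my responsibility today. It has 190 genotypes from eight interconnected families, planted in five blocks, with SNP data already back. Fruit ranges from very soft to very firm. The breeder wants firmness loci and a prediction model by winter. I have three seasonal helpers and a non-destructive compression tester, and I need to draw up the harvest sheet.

The columns that matter most are skin score and flesh score. Using only the machine would be easier, but I could lose much of the heritable variation that trained hands pick up by judging those tissues individually.

All four of us must therefore learn the same technique beforehand: thumb rub for skin, gentle squeeze for flesh, nine levels each, with nine the strongest or firmest. Every plot supplies three ripe primary or secondary berries, measured the same day. Each row will read berry, date, assessor, compression, skin, flesh, so the machine gets unhandled fruit.

My model for each trait is score = genotype + date + assessor + error, with only genotype fixed. I will test the random terms and block by likelihood ratio, then weight the adjusted means by replication.

I cannot assume hands will win, given how little this has been replicated. I will compute heritability as genotypic variance/(genotypic variance + residual variance/5) and check predictions against withheld means over 100 random 80:20 splits. Compression remains secondary unless it draws level on both. If many loci contribute, I will recommend genomic prediction over selecting on single markers.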